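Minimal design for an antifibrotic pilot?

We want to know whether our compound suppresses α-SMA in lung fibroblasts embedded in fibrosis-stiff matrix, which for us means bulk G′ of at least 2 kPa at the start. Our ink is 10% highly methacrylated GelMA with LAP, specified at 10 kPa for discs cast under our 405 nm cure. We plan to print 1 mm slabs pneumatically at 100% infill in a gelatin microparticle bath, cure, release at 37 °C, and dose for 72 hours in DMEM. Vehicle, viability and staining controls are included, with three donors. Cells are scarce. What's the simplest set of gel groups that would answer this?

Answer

Your question doesn't require a soft comparator or a stiffness series, because you aren't asking whether the drug's effect depends on stiffness. It does require that the gel holding the cells actually starts above 2 kPa. A fivefold margin sounds comfortable, and ordinary batch variation or a modest cell load is unlikely to consume it.

The trouble is that 10 kPa describes a cast disc. In a microparticle bath, the ink sits uncured in a large aqueous reservoir. LAP is small and water-soluble, and it can diffuse the half millimetre from a slab's centre in roughly ten minutes, leaving individual filaments much faster. Bath material can also be trapped between strands even at 100% infill, then melt into voids at 37 °C. Weaker curing and poor strand fusion together could use up your margin while leaving an intact-looking slab. Cooling GelMA before curing can stiffen it, so failure isn't certain, but none of your controls would detect it. Since a flat slab needs no printing, casting removes this risk and avoids wasting cells in the cartridge.

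Drug access worries me much less. Assuming a typical small molecule, it should cross a millimetre of hydrogel within hours, well inside your 72. The biological signal is less assured. Fibroblasts enclosed in dense, highly crosslinked GelMA often stay rounded and express little α-SMA, unlike cells spread on top of a stiff surface. You could then have nothing to suppress, even with perfect staining.

I would use two groups, vehicle and compound, paired within each of the three donors, in 1 mm discs cast and cured exactly as for the specification. Before committing the remaining cells, run one donor's vehicle discs and confirm that α-SMA is clearly above background, adding TGF-β1 to both arms if it isn't. I'm confident that casting will meet your stiffness criterion, provided the quoted 10 kPa is G′, and only moderately confident that the matrix alone will activate the cells.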